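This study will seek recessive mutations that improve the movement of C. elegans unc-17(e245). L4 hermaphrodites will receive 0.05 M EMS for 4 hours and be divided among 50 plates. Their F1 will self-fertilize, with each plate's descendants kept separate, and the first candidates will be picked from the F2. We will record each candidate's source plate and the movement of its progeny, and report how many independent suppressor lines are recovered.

Keep the customary L4 treatment and pick in the F2 as proposed. The generation in which animals are first chosen settles this point.

Parental age becomes a concern when dominant unc-17 suppressors are picked directly in the F1. There, treating young adults yields candidates that mostly fail to transmit, probably because the mutation is in the body but not the germline, and L1 to L3 larvae should be used. In our design, any induced mutation inherited by an F2 animal has already traveled through an F1 germline. An F1 that cannot transmit its mutation simply contributes no such candidate, so there is no reason to reschedule the exposure.

Each F2 candidate will be placed alone and its brood scored for movement. A homozygous recessive suppressor should give uniformly improved progeny. Candidates descended from the same plate of parents may share a mutation and will be counted together. We will freeze one true-breeding line from each productive plate and report that total as the number of independent isolates.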